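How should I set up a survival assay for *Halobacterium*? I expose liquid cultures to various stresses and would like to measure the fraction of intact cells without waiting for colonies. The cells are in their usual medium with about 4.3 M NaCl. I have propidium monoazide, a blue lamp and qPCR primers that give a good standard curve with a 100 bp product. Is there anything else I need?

**Best answer:** Change both the buffer and the primers, or many dead cells will look alive. Brine weakens the dye, the S-layer apparently impedes it, and plain dilution risks lysis. Resuspend in 2 M NaCl, 25 mM KCl and 15% sucrose, which keeps live cells intact. Give them 5 mM EDTA for 10 minutes to form spheroplasts, then stain, illuminate and amplify about 580 bp. Expect dye to delay killed controls by at least 10 cycles, but only around three with your current primers. This rests on one strain, so check that your live controls barely shift.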